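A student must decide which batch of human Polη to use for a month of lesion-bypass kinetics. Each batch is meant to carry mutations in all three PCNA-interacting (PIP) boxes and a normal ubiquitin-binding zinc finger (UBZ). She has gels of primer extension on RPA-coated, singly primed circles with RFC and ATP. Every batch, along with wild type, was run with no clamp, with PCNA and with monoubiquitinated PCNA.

**What should a good batch show?** Divide each clamp lane's extended fraction by its no-clamp value. Both ratios should fall below one, with normal basal activity and wild type stimulated.

**Why not expect PCNA to have no effect?** Loaded clamps apparently obstruct the primer end, and this mutant cannot overcome that. The evidence is qualitative, so confirm it with verified protein.

**Should ubiquitin partly rescue extension?** No, because UBZ stimulation needs at least one PIP box. Demanding unchanged or rescued extension would discard good batches and could favor contaminated ones.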